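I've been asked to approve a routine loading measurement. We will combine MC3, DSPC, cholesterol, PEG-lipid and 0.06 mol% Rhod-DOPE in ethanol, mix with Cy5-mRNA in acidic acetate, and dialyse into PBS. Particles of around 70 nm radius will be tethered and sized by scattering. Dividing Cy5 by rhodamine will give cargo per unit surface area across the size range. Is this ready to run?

The denominator bothers me. It relies on a dye-bearing molecule settling where its undyed relatives would. Yet an attachment brings its own bulk and charge, and can break old associations or make new ones while the signal looks healthy. Bacterial proteins tagged with a reporter enzyme can be made in abundance and still fail to reach host cells, possibly because the reporter hides a delivery signal.

Here the carrier is DOPE and its assumed destination is the shell. With rhodamine attached it is negatively charged, and it will be present just when positively charged MC3 is gathering up RNA. If it goes along, we will be dividing one volume signal by another, and will understate the cargo per area of large particles relative to small ones.

So the plan needs changing. Premixed Rhod-DOPE tracks volume in MC3 particles, probably through that electrostatic capture. Doubling the radius leaves Cy5/rhodamine about level, whereas true cargo per area doubles. I'll ask for a batch with labelled PEG-lipid to supply the area signal. For both batches we'll plot log dye against log cargo, setting empty particles aside. With uniform loading, I want to see a slope near 1 for Rhod-DOPE and 2/3 for the PEG label before I sign off.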